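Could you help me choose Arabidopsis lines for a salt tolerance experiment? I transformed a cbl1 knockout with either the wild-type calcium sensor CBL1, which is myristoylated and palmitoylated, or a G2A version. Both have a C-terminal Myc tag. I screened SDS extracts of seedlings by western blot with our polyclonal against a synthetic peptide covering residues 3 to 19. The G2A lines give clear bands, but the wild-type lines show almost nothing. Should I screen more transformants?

Keep your lines and reprobe with anti-Myc first. A serum against an unmodified N-terminal peptide can be nearly blind to the myristoylated protein, even in SDS and with Gly2 outside the peptide. Your wild-type lines may express perfectly well. This behavior is not established for sera in general, so test yours.

Blot serial dilutions of both extracts with each antibody. In the linear range, divide serum signal by Myc signal, then divide the wild-type ratio by the G2A ratio. A value near one means that the serum sees both. A value near zero, with a clear Myc band, means that it misses the wild type. If Myc is also absent, investigate expression and extraction.

Before blaming myristate, confirm the modification by tritiated myristate labeling or intact mass. G2A usually abolishes palmitoylation too, so compare a Cys3 mutant with and without G2A. If the cysteine mutant stays faint relative to Myc while the double mutant is detected, palmitate is not needed for the masking.

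Meanwhile, choose lines with matching Myc signals.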